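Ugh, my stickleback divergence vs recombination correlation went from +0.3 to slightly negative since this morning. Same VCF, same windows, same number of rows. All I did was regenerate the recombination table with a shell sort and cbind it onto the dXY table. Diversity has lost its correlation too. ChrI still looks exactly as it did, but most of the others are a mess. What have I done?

You've almost certainly put the chromosomes in a different order in the two tables, and cbind has paired rows by position without complaint. Shell sort treats Roman numerals as text, so chrIX lands between chrIV and chrV, shifting what follows. ChrI comes first either way, which is why it survived. Divergence and diversity are now both being compared with recombination rates from the wrong windows.

To confirm, compare unique(dxy$chrom) with unique(rec$chrom), substituting your column names. Then rebuild from the two separate tables:

- Join on coordinates with dplyr::left_join(dxy, rec, by = c("chrom", "start")), and do the same for diversity.
- Check that each chromosome and start combination is unique, the row count is unchanged, and no new missing rates appear. If matches fail, look for different chromosome names or starts counted from 0 in one file and 1 in the other.
- Make sure sort hasn't moved the header line into the data.

Your +0.3 should come straight back. If it doesn't, the rates may have been separated from their coordinates during regeneration, so compare a few chrV windows with the original map and remake the table with all columns kept together.

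Don't rely on sort -V, which doesn't understand Roman numerals either. Keep the join in the script permanently, and rerun anything you saved from the scrambled table.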